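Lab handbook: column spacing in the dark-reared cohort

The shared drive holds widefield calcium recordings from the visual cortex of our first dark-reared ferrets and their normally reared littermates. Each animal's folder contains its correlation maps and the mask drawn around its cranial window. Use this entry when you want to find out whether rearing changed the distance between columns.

A quick wavelet fit can assign a convincing spacing to cortex without columns, apparently by fitting the mask's edges.

1. Fill each animal's mask with a constant and fit it exactly like the data, to learn what geometry alone returns. If your script subtracts the mean, which erases constants, use a smooth, nonperiodic decay with matched noise.
2. Test real against control wavelengths within each group, pairing by animal because masks differ.
3. Compare rearing conditions only if both show repeating patches and differ from their controls, since spacing is otherwise unestablished.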